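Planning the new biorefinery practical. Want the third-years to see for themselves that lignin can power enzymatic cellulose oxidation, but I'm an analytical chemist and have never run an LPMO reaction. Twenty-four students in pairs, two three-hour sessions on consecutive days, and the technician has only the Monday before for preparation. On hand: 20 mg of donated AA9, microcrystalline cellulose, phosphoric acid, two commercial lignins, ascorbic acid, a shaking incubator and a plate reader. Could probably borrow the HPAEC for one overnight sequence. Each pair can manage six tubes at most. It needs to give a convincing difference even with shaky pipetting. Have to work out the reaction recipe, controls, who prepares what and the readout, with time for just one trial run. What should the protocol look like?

Use phosphoric acid swollen cellulose (PASC), incubate overnight and read by HPAEC, where oxidized peaks against empty controls survive shaky pipetting.

- On Monday, the technician wets 2 g cellulose with 6 mL water, stirs in 100 mL ice-cold 85% phosphoric acid for an hour, precipitates with cold water and washes to above pH 5. Make up to 200 mL (about 1%).
- In session one, pairs assemble 500 µL reactions in 2 mL tubes: 0.4% PASC, 50 mM phosphate at pH 6, and 2 µM AA9 where required. Shake overnight at 40 °C.
- The six tubes contain PASC with nothing, enzyme, lignin, enzyme plus lignin (twice), and enzyme plus 1 mM fresh ascorbate. Preweigh 5 mg per lignin tube, unwashed because the solubles matter. Keep it dry until students add PASC and enzyme together, since a long warm soak with PASC can lower the yield. That varies between systems, so if you need to premix, check it against fresh assembly in your trial.
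- In session two, students spin and filter. Pool by condition into three class sets, since 18 injections fit overnight, and circulate chromatograms afterwards.

Run your trial on Monday night with both lignins and choose the better one. Ask for a few HPAEC injections for it, which also gives students traces to interpret. Failing that, try a bicinchoninic acid reducing-end assay on thoroughly washed pellets, though lignin interferes and C1 oxidizers respond poorly.

Ask the donor whether the enzyme oxidizes C1 or C4 and is copper loaded. If it isn't loaded, preincubate with equimolar copper sulfate for 30 minutes.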